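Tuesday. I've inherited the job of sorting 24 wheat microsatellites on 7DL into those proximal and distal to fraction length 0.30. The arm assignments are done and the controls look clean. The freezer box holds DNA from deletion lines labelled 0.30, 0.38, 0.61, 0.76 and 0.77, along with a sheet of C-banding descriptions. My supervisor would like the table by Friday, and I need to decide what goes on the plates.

It's tempting to run only the 0.30 line and call every band proximal. But all I know about that chromosome comes from banding, which could miss a little distal piece stuck back onto the broken end. Markers on such a piece would amplify in every replicate, and one distal control would probably miss it.

What would distinguish them? A marker that really lies inside 0.30 has to be in all the longer arms too. So I need at least the 0.38 and 0.61 lines beside it. All five lines come to just 120 reactions plus controls, so I'll run the lot.

I'll write "proximal" only for markers positive throughout. I'll write "distal" when 0.30 is negative and the others nest properly. Anything positive at 0.30 but negative farther out gets repeated, then placed from the other four lines if it holds. Several markers behaving alike get their own bin as a suspected fragment.

I won't assume 0.76 really precedes 0.77, and will use whichever order nests better. On Thursday I'll check the placements against the assembly.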